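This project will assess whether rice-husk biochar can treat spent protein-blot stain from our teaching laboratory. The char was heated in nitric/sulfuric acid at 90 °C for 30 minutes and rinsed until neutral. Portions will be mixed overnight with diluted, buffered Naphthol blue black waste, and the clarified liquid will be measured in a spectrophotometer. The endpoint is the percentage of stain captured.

No percentage will be released until full spectra rule out interference. Even well-rinsed char, when oxidized this harshly, can release material that apparently binds dissolved dye and red-shifts its band by roughly 35 nm, probably inflating apparent capture. A char-only blank removes only that material's color. We will compare blank-subtracted supernatant spectra with untreated stain at matching pH. If peak position and shape agree within replicate scatter, and dye added to char leachate responds normally, we will calculate removal. Otherwise, we will report the interference and declare capture unquantifiable by this assay.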